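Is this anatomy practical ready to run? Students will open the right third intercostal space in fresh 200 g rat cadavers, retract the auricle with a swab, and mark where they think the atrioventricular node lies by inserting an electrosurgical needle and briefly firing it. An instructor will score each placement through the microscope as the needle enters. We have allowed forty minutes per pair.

The energized needle made me pause, because tissue can bind to buried hot metal and tear as it comes out. Living rats can bleed to death that way. Lasting block can instead be made with a smooth, blunt 0.8 mm tip laid between fat pad and aorta, where a 2 mm one usually causes fatal aortic bleeding. Labs report mixed results, so pilot that if you ever move to recovery surgery.

Haemorrhage needs a circulation, though, and your cadavers have none. There is no survival or block to lose, and placement is scored on entry. Run the practical as written, with the needle.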